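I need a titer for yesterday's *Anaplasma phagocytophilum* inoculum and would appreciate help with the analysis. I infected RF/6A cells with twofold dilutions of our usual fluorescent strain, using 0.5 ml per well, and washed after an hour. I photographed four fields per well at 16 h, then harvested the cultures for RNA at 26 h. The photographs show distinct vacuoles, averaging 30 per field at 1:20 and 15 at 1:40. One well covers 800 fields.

Calculate the titer directly from the counts in your photographs. Multiply the mean per field by the number of fields per well and the fold dilution, then divide by the inoculum volume. At 1:20, that is 30 × 800 × 20 ÷ 0.5, or 960,000 infectious units/ml. The 1:40 wells give the same answer, as they should when counts are proportional to the inoculum.

The time to worry is when vacuoles are counted after about 18 h in these cells. They then begin expelling bacteria, which removes original vacuoles and starts secondary infections. A count made at 26 h would underestimate the titer unless chloramphenicol had been added beforehand to stop release.

Your measurement was complete at 16 h, when you took the pictures. Whatever happened between imaging and RNA harvest cannot alter them, so you need neither a treated repeat nor a correction.

Finish by checking that you handled vacuoles at the image edges consistently. Record the imaging time beside the titer, and note that the value describes the inoculum at the moment you added it.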